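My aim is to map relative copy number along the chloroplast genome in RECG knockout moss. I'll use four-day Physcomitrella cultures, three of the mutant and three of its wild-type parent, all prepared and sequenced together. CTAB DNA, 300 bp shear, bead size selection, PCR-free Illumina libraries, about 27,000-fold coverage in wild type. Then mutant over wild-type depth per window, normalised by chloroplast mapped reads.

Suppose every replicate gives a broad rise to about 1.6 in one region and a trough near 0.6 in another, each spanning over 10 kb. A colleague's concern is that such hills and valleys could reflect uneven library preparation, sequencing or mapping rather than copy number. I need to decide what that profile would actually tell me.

Raw depth will certainly be uneven, because base composition affects library recovery and sequencing, and repeats affect mapping. However, mutant and parent share essentially the same sequence and are processed together, so those biases largely cancel in each window's ratio. To survive that division, an artefact would have to differ by genotype in every replicate and create a nearly threefold contrast between regions over 10 kb long.

Nothing here is likely to do that. PCR-free libraries remove the main source of variable composition bias, all samples share the same size selection, and mapping trouble at a rearrangement junction extends only a few hundred bases. Counting noise is negligible at anything near this depth.

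Normalising by chloroplast reads makes the values relative to each strain's chloroplast-wide average, so they do not measure copies per cell.

The profile would show a real regional change in relative copy number in the RECG knockout: one region is about 60% overrepresented and the other about 40% underrepresented compared with wild type, a roughly 2.7-fold shift between them.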